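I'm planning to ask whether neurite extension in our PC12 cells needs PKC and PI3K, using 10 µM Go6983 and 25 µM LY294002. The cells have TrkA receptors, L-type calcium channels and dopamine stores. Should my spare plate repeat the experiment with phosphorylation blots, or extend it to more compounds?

Each conclusion hangs on one blocker, whose effect is the sum of everything it disturbs. In lake water, the methanogen inhibitor BES can also stimulate methane production, possibly through photosynthetic bacteria, so subtraction misjudges the methanogens.

Your error could run towards too much credit. Both drugs reportedly affect L-type channels, probably giving false kinase hits in bone cell elongation. If your neurites depend on those channels, you could wrongly implicate both kinases.

Choose more compounds, because repeats, viability and blots cannot show why extension stopped. Include an unrelated PKC inhibitor, wortmannin at up to 1 µM, the PKC activator PMA alone, and the channel blockers nifedipine and diltiazem. Replenish the wortmannin, which decays in medium. If it keeps phospho-Akt down while neurites still grow, treat the LY294002 hit as probably off-target.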